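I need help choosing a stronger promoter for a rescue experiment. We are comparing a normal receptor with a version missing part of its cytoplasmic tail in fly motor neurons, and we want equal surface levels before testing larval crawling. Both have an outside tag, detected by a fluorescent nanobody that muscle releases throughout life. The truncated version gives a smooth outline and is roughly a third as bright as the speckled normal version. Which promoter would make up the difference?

Fluorescence from a constantly supplied nanobody records past surface exposure, and much of it can persist inside cells despite quenching and degradation. Your truncation may remove an internalization signal, leaving dimmer neurons with normal or increased surface receptor. Boosting expression could then worsen the mismatch.

First, integrate speckled and smooth fluorescence separately for the normal receptor, and check the speckles against Rab7. If endosomes contribute heavily, stop matching total brightness. Compare the constructs by cold surface staining of unpermeabilized fillets lacking secreted nanobody, and change promoters only if that reveals a deficit.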